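Dear colleague,

It is easy to misread an empty small RNA search as proof of virus-free plants. Those fragments depend on the plant's silencing response, and weak silencing may explain why heavily infected pools sometimes look negative.

Likewise, mild Newcastle disease virus can infect cultured cells without visibly harming them, so counts based on damage run low. Each method needs an additional response before it registers what is there.

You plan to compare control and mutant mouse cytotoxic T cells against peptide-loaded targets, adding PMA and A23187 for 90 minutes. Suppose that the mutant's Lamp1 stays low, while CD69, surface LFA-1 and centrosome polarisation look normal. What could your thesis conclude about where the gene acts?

Your negative has the same weakness. Secretory ability is your virus, and integrin engagement is the additional response. Without it, usable granules could go unreleased and be declared faulty.

You could conclude that efficient target-induced degranulation needs the gene, and that bypassing proximal TCR signalling does not rescue it. Adhesion, delivery and fusion would all remain possible, because the drugs do not replace contact. Talin loss can give this very picture. The evidence across labs is mixed, so see whether LFA-1 blockade removes the secretion that targets add to drug-treated controls. Then measure conjugation among all your mutant cells, followed by ICAM-1 adhesion and pulling if contact is implicated, before naming a granule defect.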